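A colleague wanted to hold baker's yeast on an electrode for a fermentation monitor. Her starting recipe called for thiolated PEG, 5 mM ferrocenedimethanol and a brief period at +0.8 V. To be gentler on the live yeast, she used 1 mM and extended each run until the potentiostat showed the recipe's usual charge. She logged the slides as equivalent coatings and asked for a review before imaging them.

Matching charge does not establish that these coatings are equivalent. Living cells probably reduce the oxidized mediator, recycling it without crosslinking PEG. Unless oxidant arrives faster than they remove it, extra time adds little gel. With E. coli, growth is poor below about 2 mM even at modest loading, but yeast needs its own calibration. She should start at 5 mM, test 0.5–5 mM for 10–120 s with yeast present, and plot thickness against charge for each concentration. Wherever gels stay thin as charge rises, she should add mediator.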